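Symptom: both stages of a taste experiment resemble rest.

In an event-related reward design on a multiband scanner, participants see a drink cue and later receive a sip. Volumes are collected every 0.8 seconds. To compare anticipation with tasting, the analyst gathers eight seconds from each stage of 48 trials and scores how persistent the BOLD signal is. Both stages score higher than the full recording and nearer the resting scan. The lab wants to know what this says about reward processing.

**Likely cause.** Stitching short, event-locked segments together tends to increase the Hurst exponent, sometimes by a few tenths. The shift alone therefore says little about reward. Disrupted trial rhythm and a shorter fitting range are possible explanations, but neither is established.

**Remedy.** Replace the intact baselines with one processed like the stages.

1. Join the ten-volume segments for each stage in trial order. Assemble a reference from 48 shuffled ten-volume pieces of rest.
2. Apply detrended fluctuation analysis by cumulatively summing each demeaned series, subtracting quadratics in windows of size s, and taking the root-mean-square residual F(s).
3. Average F(s) over sessions, then fit its log-log slope across small scales that are straight in every condition.
4. Contrast anticipation, tasting and the reference within individual regions. Local differences can survive even when global means nearly coincide.

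**Verification.** Scrambled time points should score about 0.5. Because the increase depends on design, refit your full recording over the same scales to see how much remains. Do not report high stage values as long-range memory.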